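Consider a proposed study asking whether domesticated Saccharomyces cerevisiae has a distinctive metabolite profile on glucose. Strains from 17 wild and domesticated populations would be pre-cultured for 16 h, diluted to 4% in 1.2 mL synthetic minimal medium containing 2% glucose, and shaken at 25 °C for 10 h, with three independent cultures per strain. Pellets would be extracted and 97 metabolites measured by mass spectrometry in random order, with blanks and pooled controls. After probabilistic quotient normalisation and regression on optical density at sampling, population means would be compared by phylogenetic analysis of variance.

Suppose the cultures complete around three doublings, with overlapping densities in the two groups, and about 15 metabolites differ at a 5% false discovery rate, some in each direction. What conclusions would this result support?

Let's follow one cell. After 16 hours it may be running short of glucose, and then we dilute it 25-fold into fresh medium. It senses the sugar within minutes, lags, and starts dividing. Could it still remember the pre-culture? Three doublings make roughly seven-eighths of the biomass new, and central metabolites turn over much faster, so little carryover should remain.

Could it be hungry again at ten hours? Eightfold growth brings us to only about a third of the pre-culture density, so it should still be fermenting ample glucose. Overlapping densities also argue against the groups being at different growth stages.

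Next we pack it into a pellet, where local glucose falls and ATP and glycolytic intermediates can shift within seconds to minutes. We therefore want prompt quenching. But to create the overall pattern, harvesting would have to affect the groups differently across many metabolites, including larger, slower pools. Nothing here suggests that.

We can conclude that domesticated populations have a distinctive profile during growth on glucose in this medium, with about 15 of 97 metabolites differing beyond what density and modelled ancestry explain, and roughly one or fewer expected to be false. These are relative pool sizes associated with domestication, and they do not establish altered flux or adaptation.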